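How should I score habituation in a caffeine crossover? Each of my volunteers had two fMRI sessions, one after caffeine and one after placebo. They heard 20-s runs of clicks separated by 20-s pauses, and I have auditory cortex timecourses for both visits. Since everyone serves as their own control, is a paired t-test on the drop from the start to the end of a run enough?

Measure the dip after the clicks stop, and account for it before calling any drop habituation. Every click leaves an undershoot that subtracts from the responses that follow. If caffeine changes that undershoot, the plateau will shift even with identical onset responses and identical habituation. Pairing cannot cancel something that differs between visits.

Convert each session to percent change from −4 to 0 s, making sure the signal has settled by then. Take means at 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset), checking the timing on both sessions combined. Run paired comparisons on all three and on your drop score.

Next, calculate caffeine minus placebo for each person and fit Δsustained ~ Δtransient + Δoffset, leaving the predictors uncentered. The intercept estimates the plateau change when the other two are unchanged. Also examine volunteers whose offsets match across visits.

A remaining difference makes altered habituation more believable. Losing it does not exclude habituation, because caffeine might alter both through one cause. The dip itself could be vascular or neural.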